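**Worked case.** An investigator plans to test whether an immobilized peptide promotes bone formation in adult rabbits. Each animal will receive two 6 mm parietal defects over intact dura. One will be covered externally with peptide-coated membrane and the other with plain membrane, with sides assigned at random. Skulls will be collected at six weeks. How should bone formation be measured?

**Solution.** The outcome has several sources, and the treatment is in contact with only some of them. Whenever such sources are added together, each one's proportional change is scaled down by its share of the whole. Melon sprouts illustrate this. Under salt, a compound may rise only in the slow developers, so an extract combining fast and slow sprouts suggests a feeble response.

Tissue beside the membrane may be the responsive group here, while bone growing along the dura proceeds regardless. A single volume would then understate the peptide's action and might suggest that it is inert.

This is known to happen in mouse parietal defects, where the dural surface contributes about 60% of new bone. SMA-CreERT2 largely spares that surface, and pooled microCT can overlook a true knockout effect. Rabbit proportions may differ, so use pilot sections to measure them and see which tissues touch the coating. Designate those sites as primary beforehand. Then section through each defect's center, retaining both surfaces and a fixed length of flanking bone. Outline outer, leading-edge and dural new bone separately, and compare each rabbit's paired defects site by site.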